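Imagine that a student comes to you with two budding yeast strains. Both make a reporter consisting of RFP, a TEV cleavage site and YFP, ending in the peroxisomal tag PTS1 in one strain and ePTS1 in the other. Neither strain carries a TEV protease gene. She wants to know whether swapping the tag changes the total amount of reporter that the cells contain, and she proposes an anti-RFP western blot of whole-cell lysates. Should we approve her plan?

You will remember that blots mislead when yeast peroxisomal import is raced against cytosolic TEV protease. There, PTS1 and ePTS1 give similar bands despite a roughly tenfold imaging gap at high protease, so we rank them by peroxisomal relative to cytosolic red brightness. But look at her strains. With no TEV protease there is no race, and she is asking only about abundance, which a whole-cell blot measures. Tell her to load equal total protein, keep the signal in its linear range, normalize to a loading control and compare the bands as planned.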